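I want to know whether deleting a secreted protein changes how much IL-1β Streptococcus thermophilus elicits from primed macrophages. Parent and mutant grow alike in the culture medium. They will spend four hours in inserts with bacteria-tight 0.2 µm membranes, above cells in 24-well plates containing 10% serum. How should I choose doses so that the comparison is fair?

One strain outgrowing the other would be the obvious concern, but yours keep pace in this medium.

A subtler problem arises when a response reflects both the potency of a stimulus and how much gets inside, so that easier entry looks like greater strength. Macrophages can ingest more of a mutant, especially after serum opsonization, and the extra load may hide weaker IL-1β induction.

That requires the cells to reach the bacteria, which your membrane prevents. The intracellular count is zero for both strains, and only diffusible material arrives below.

Simply use equal numbers. Harvest both strains at the same growth phase, wash them, load the same number into each insert, and plate the inocula to confirm it. Include a medium-only insert, and compare IL-1β directly at four hours.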